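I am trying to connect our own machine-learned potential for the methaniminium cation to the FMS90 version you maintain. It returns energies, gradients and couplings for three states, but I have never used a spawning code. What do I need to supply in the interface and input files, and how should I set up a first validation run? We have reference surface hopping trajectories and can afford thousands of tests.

I don't maintain FMS90 and can't see your version, so check names against your source. I'd copy its simplest electronic structure interface and substitute your model, kept loaded between calls.

1. Return adiabatic energies, gradients and all three coupling vectors in atomic units. Check atom ordering, gradient versus force, and whether your couplings still need dividing by the gap. Keep their signs continuous along each trajectory, including children.

2. Supply Geometry.dat, frequencies and modes if sampling internally, and Control.dat with the states, duration and spawning settings. Use standard Gaussian widths and check whether states count from one.

3. Test gradients by finite differences, then run one trajectory without spawning. It should match your hopping code before the first hop.

4. Run 20 reference initial conditions for 100 fs, with steps of 10 atomic units, reduced to 2.5 in coupling regions. Set the spawning threshold just above the background coupling in your reference trajectories, using the same coupling definition. Aim for norm within 1% and classical energy drift below 0.01 eV.

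5. Expand to a few hundred initial conditions, varying the step, spawning threshold, minimum population and overlap limit separately. Keep the overlap limit, omax, within about 0.4 to 0.6. It sets both a child's minimum overlap with its parent and its maximum overlap with existing functions, so either extreme can reject useful spawns. Read the failed spawn log, since good conservation can hide missed transfer.

Compare populations with surface hopping on the same learned potential, expecting similar rather than identical curves. If they differ substantially, check coupling signs and rejected spawns first, then model accuracy at child and centroid geometries.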